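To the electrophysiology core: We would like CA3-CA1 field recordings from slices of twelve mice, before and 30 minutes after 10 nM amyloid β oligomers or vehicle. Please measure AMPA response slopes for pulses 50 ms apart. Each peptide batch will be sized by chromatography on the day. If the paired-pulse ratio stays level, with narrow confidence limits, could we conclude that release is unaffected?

Reply: A null with amyloid usually raises doubts about whether oligomers were present, but your daily sizing covers that. My concern is that you would be judging a sender by its receiver while treating both. If the receiver changes too, it can offset a real change in the sender, and replication only measures the misleading sum more precisely.

Here, increased release should lower the ratio. But if the first pulse normally desensitizes AMPA receptors, and oligomers desensitize them in advance, the ratio would be lifted again. You could report unaffected terminals that were really releasing more. This explanation is unreplicated, and labs disagree about whether desensitization normally lowers the ratio, so it needs testing in your slices.

A level ratio therefore would not exclude altered release, which can rise at your dose and fall at around 400 nM. Please add FM1-43 unloading as the main check, since it bypasses the receptors. In support, we can record both groups in 100 µM cyclothiazide to block desensitization, allowing at least 10 minutes before baseline. The drug can itself affect release, so we would measure its effect against time-matched slices without it. Should the recordings and imaging disagree, give the imaging more weight.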